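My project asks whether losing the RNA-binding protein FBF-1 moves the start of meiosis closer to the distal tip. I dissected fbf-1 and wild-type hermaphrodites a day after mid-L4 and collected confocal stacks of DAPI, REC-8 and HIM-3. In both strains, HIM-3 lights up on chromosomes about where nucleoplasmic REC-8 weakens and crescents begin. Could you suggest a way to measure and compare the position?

The edge of a HIM-3 domain marks meiotic entry as long as the protein appears when cells make that switch. Loss of RNA regulators can break this link. In gld-1 gls-1 animals, REC-8 declines and crescents form while HIM-3 stays undetectable, so entry has to be confirmed with phospho-SUN-1.

Your strain also lacks an RNA regulator, but its HIM-3 is visible and coincides with both other signs. You can measure the boundary in the ordinary way from your current stacks.

Code the files so that you cannot see the genotype. Number the rows of nuclei from the distal tip, and record the first row in which most nuclei have chromosomal HIM-3 and strongly reduced nucleoplasmic REC-8. Check for crescents nearby in the DAPI channel. Do not wait for REC-8 to vanish, because it stays on meiotic chromosomes.

Apply the same rule to both strains and compare row numbers, using one gonad per animal. A smaller number in fbf-1 means that entry occurs fewer rows from the tip.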